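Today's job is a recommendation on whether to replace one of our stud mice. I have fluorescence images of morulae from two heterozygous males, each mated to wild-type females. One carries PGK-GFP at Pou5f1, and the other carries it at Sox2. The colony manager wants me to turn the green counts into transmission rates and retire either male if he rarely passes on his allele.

A quick count could condemn a perfectly good Sox2 stud. PGK reporter onset can follow strong zygotic expression of the host gene, around eight cells for Pou5f1 but only in blastocysts for Sox2. The green fraction equals transmission times the fraction of carriers detectable, so normal transmission predicts about half green from the first male and almost none from the second. These images cannot establish Sox2 transmission. I will score that cross near day 4.5 and genotype individual embryos to check this provisional timing before recommending anything.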